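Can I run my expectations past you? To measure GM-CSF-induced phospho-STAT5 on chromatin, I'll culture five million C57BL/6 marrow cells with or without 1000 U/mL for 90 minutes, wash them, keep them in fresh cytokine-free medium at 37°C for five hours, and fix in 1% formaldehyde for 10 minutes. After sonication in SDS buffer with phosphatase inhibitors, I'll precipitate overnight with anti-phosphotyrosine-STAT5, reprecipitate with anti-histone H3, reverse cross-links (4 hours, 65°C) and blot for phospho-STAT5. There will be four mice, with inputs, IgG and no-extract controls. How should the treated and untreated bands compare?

The five hours without cytokine is what stands out. Once GM-CSF is washed away, JAK2 signalling subsides and phosphatases strip STAT5's phosphotyrosine, largely within roughly an hour or two. DNA binding offers only brief protection because STAT5 keeps cycling off chromatin. Your inhibitors arrive at lysis, far too late, and both the first precipitation and the blot require that phosphate.

I would therefore expect similarly faint or absent bands in treated and untreated samples, even if recruitment was initially strong. The inputs should have lost their induction too. Fix after 15–30 minutes of stimulation and at 90 minutes, with cytokine still present, and keep the washout only to test persistence.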